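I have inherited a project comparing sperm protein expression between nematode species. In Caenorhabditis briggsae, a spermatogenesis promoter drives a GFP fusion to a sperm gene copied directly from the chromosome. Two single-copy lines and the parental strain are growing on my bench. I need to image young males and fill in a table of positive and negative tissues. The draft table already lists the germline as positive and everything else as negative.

A hasty table could mark the intestine negative when it actually makes the fusion, because I would have dismissed its glow as autofluorescence. The chromosomal fragment includes native introns, so my prediction must cover them too. In C. elegans, germline constructs can show gut expression, possibly through intronic GATA-factor sites. Its frequency is unknown, and I will have to check this species directly.

I will list the retained sequence and search both intron strands. Chance alone gives about 2Lp hits, with L the total intron length and p the match probability per position given base composition, so hits only nominate tissues.

The measurement matters more. I will photograph entire males, including long exposures, with equally aged parental males at the same settings. After subtracting the parental gut mean, I will ask whether the remainder exceeds parental variation, is specific to GFP and appears in both lines. If so, I will enter it as probably real and check for local transgene RNA. Any claim about species differences in the native gene must await examination of its endogenous product.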